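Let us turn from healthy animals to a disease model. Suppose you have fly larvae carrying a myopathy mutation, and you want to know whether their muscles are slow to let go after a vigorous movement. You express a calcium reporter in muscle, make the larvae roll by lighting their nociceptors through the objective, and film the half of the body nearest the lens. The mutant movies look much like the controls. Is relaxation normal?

Larvae roll toward the side receiving nociceptive input, so about four in five such movies show muscles contracting into the bend. Relaxation mostly happens out of sight, and you have barely tested it. Choose your trigger for the phase you need. Activate the downstream Goro command neurons, which can give both views, or collect about six rolls for each relaxing view. Then compare genotypes using relaxing views alone. That ratio has thin support and may differ in mutants, so count the views in each genotype yourself.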